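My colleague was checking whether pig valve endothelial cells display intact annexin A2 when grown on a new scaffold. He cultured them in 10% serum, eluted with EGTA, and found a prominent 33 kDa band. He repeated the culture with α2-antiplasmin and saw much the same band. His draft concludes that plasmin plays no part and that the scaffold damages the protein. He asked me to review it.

Two proteases can leave annexin A2 fragments of almost equal size near 33 kDa: plasmin and a sometimes dominant chymotrypsin-like activity, probably from serum. Either keeps cutting when the other is blocked, so his result neither excludes plasmin nor implicates the scaffold. He should strip with EGTA, then culture for 24 hours with 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin, alongside untreated and single-inhibitor wells. Nearly pure 36 kDa protein on a C-terminal blot with the pair alone would implicate both enzymes. Evidence from one endothelial line makes those controls essential.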